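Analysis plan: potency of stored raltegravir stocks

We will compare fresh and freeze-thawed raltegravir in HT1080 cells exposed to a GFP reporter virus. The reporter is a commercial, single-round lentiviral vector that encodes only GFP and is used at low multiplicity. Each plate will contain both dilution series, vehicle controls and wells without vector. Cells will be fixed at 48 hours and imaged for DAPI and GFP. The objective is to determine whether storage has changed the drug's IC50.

Use the percentage of GFP-positive cells as the primary endpoint. This measure undercounts infection when a virus fuses and kills cells, leaving attached syncytia that no longer fluoresce and must be found from their clustered nuclei. Our single-round vector encodes no fusion protein and causes no lytic infection, so a separate syncytium measurement is unnecessary.

We will segment nuclei in DAPI, measure GFP for each cell and apply one threshold per plate, set from wells without vector. Positive cells will be divided by total nuclei in each well. Inhibition will equal 100 × (vehicle − treated) / (vehicle − no vector), using control means from the same plate.

We will fit a four-parameter logistic curve to each stock and report the ratio of stored to fresh IC50, with a confidence interval across independent runs. A ratio clearly above one will indicate lost potency. Nuclear counts will accompany each curve, and concentrations that reduce cell number will be flagged for possible toxicity. A sample of overlays will be reviewed for segmentation errors.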